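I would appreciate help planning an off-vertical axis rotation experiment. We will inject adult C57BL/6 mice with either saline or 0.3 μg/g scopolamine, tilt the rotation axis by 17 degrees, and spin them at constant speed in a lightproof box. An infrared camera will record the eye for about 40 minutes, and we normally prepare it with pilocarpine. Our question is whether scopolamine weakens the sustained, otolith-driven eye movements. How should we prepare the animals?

Add brimonidine 0.2%/timolol 0.5% drops (Combigan) to your pilocarpine in every mouse, including those given saline, so that eye treatment cannot masquerade as a scopolamine effect. Anecdotally, pilocarpine by itself lets the pupil grow too large to track after scopolamine, whereas the combination allows dark recordings at your dose. First pilot both eye treatments on separate days in a few scopolamine-treated mice, logging pupil size, lost frames, alertness and temperature. Unless pilocarpine alone tracks well for all 40 minutes, use the combination throughout, adjusting its dose if it lowers alertness, temperature or control responses.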